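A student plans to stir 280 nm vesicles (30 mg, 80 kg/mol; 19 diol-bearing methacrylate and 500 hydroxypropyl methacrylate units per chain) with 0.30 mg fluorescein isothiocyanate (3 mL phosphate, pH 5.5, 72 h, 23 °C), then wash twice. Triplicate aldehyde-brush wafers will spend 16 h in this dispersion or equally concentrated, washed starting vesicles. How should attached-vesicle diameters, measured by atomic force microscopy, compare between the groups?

The two groups should have essentially the same diameter distribution, centred near 280 nm, with similar broadening from flattening and tip shape.

Could the dye itself change the vesicles? There is about 0.77 µmol of dye for 0.375 µmol of chains, so even complete coupling would add only two dyes per 519-unit chain, or 1% by mass. At constant density, that corresponds to roughly 0.3% in diameter, about 1 nm, far below the spread of vesicle sizes. Actual labelling will be lower because isothiocyanates react poorly with hydroxyl groups at pH 5.5. The long hydrophobic blocks will therefore hold the membranes together as before, and nearly all the diols remain available to bind the aldehyde brush.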